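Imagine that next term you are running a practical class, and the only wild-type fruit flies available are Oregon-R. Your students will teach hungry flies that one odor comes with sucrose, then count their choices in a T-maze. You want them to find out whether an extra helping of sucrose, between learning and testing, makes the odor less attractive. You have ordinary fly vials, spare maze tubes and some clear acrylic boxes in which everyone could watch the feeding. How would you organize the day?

Your biggest decision is where the flies get that extra helping. In hungry Canton-S flies, another wild-type strain, sucrose alone in a housing-type agar vial weakens learned approach, sometimes to nothing. The same sugar in T-maze tubes does not. We can't yet point to the feature of the vial that does it, and the rule isn't established for Oregon-R. But if your flies behave similarly, the wrong container could convince a whole class that free sugar has no effect. Vials cost you nothing extra, so begin with them.

First, starve the flies for 16 to 20 hours, and train them at 23°C and 60% humidity. For every group rewarded with one odor, train a partner group rewarded with the other.

Second, take 25 ml vials holding 3 ml of 1% agar. Line half with filter paper coated in dried sucrose and half with plain paper. Keep odors away, and don't substitute fly food or arabinose. In Canton-S, a novel odor blocks the loss, and neither substitute produces it.

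Third, three hours after training, tip the groups into their vials in parallel. Give them five minutes, then move them back onto sugar-free agar.

Fourth, test six hours after training. Subtract the flies choosing the unrewarded odor from those choosing the rewarded one, and divide by the total. Average the partner groups to get one replicate, and aim for ten per condition. Call any drop reduced memory expression, because a choice test cannot demonstrate erasure.

Now, what about those boxes? Before term, run sucrose and plain paper in both boxes and vials, and confirm that the plain-paper flies remember. If sugar lowers the score in neither, check starvation, feeding and stray odors before calling Oregon-R memory resistant. If it lowers the score in both, let the students use the boxes. If it does so only in vials, hand out vials.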